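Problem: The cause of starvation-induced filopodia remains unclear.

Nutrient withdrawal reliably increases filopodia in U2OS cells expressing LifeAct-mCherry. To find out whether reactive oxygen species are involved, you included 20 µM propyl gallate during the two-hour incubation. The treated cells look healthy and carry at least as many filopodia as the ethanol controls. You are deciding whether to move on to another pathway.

**Likely cause:** Propyl gallate enhances this response. It is thought to mimic superoxide dismutase, converting superoxide outside the cell into the H₂O₂ that triggers filopodia. Persistent or higher counts are therefore compatible with ROS dependence.

**Remedy:** Target the peroxide directly. Run these two-hour comparisons with equal ethanol and no antioxidant antifade, giving priority to the first.

- Starve cells with and without catalase at 60 µg/mL.
- Keep cells in complete medium with and without 0.2 mM H₂O₂.
- Add propyl gallate to fed cells, starved cells, and starved cells receiving catalase.

Score length apart from number, because gallate can add filopodia without elongating them. For each independent repeat, use mean counts to obtain the fraction inhibited: (starved − starved with catalase) / (starved − fed).

**Interpretation:** Extracellular H₂O₂ is implicated when catalase lowers induction and added peroxide imitates starvation. Loss of the gallate boost with catalase reinforces that reading. If catalase does nothing, intracellular ROS could still be responsible.

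**Caution:** The mechanism is unproven, and gallate oxidizing in medium might also generate peroxide. Dose information is sparse, so quantify the boost in your own dishes.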